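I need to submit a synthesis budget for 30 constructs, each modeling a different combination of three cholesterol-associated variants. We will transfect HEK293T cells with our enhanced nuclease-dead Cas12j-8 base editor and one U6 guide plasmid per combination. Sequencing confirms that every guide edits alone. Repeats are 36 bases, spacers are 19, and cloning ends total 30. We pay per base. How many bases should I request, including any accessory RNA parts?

Budget for repeats and spacers without accessory parts. With seven bases for initiation and termination, each insert needs 3 × (36 + 19) + 7 + 30 = 202 bases, making 6,060 overall. Cas12j's dependence on RuvC for processing in vitro makes tRNAs and ribozymes look obligatory, but in HEK293T cells your dead editor should perform about as well with plain arrays as with single guides. Evidence is sparse, so first test one array against its mixed single-guide plasmids at matched DNA doses. Buy processing elements only if it underperforms.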